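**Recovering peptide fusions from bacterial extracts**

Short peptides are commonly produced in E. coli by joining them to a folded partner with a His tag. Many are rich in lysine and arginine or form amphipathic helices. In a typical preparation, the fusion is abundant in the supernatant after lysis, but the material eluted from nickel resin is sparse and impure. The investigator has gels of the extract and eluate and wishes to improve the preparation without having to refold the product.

The telling detail is the peptide's positive charge or amphipathic character. Fusions of this kind may remain in solution and still bind nickel weakly. The cause is unsettled, though masking of the tag is plausible. Prompt loading, even after nucleic acid removal, can therefore send much of the product to waste.

Sarkosyl, an anionic detergent better known for its use on inclusion bodies, can greatly improve capture at a concentration that usually preserves folding. What matters most is to treat the extract before it is clarified.

Prepare the lysate in 40 mM Tris pH 8.0 with 500 mM NaCl and protease inhibitors free of EDTA. **Combine nine volumes of uncentrifuged lysate with one volume of 2% sarkosyl in the same buffer, and stir this 0.2% mixture gently for 15–18 hours at room temperature.** Only then pellet the debris at 15,000 × g for 45 minutes at 4°C. Filter at 0.45 µm and again at 0.22 µm. After loading, rinse the column with the Tris and salt buffer. Recover the protein with a linear gradient ending in the same buffer plus 500 mM imidazole and 0.2% sarkosyl. Finally, dialyze into a detergent-free solution such as 166 mM sodium bicarbonate pH 8.0.

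For each new protein, process an untreated share of the lysate as well. A Western blot should show less target escaping in the treated flow-through and wash. Express yield as eluted protein mass times the fraction that is target, since contaminants inflate the raw figure. After dialysis, assess aggregation by dynamic light scattering and function by activity or fluorescence per mole.

The procedure rests on only a few scaffolds and has not been compared directly with nuclease, extra salt or imidazole in the load. Shorter or colder treatment is untested but worth exploring if clipping occurs. Proteins that already purify well may need no treatment.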